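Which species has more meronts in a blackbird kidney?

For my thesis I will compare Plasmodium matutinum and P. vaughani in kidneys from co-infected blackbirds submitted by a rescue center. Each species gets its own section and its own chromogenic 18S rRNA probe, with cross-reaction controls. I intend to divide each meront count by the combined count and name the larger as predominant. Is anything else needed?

Yes, add a genus-probed section immediately before and after each pair. Even with clean controls, those species probes can together label fewer meronts than the genus probe in blackbirds. Your percentages would total 100 regardless, and could rank the species wrongly. Whether the missed meronts are poorly detected or lack the targets remains unresolved.

Cut all four sections at 1–2 µm, hybridize them in one batch and count the same several regions. Call the species counts A and B, and average the genus counts to get G.

Your formula is right when meronts are numerous and A + B is close to G. Too few meronts give no verdict, and a sum above G means checking cross-hybridization and the genus stain.

If the sum repeatedly falls below G by more than the genus slides vary, start by reporting 1 − (A + B)/G as unassigned. The first species' share lies between A/G and 1 − B/G, provided the species probes are specific and the genus probe catches essentially everything. That is sound arithmetic, though not a proven tissue method. For those kidneys, reserve "predominant" for a species whose minimum share is clearly over half.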